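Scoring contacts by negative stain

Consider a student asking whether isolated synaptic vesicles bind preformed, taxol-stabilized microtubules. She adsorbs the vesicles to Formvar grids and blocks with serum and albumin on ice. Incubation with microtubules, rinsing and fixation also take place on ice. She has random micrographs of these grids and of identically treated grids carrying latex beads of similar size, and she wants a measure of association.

For both vesicles and beads, divide the number touching a microtubule by the total counted, and compare the fractions across replicate grids. An excess for vesicles supports association under these conditions.

The blocking is appropriate as it stands. A second serum block at 37°C is called for when cold-blocked grids are warmed to polymerize tubulin, because the film can then hold microtubules and create accidental contacts. These grids remain on ice through fixation, so that concern does not arise. The student can score her existing images, with the beads accounting for ordinary background.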